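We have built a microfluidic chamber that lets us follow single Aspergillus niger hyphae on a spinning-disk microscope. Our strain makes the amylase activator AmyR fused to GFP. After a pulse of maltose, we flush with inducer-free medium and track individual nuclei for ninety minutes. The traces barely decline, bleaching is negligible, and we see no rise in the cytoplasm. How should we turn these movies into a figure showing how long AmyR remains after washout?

Pair the movies with a time-matched anti-GFP Western blot before assigning AmyR any lifetime. However precisely you track a nucleus, you are following GFP, which can survive its partner's degradation. Released GFP may also stay nuclear, although this is uncertain in your species, so flat traces and dark cytoplasm could conceal falling AmyR.

Since the chamber holds little material, give a larger culture the same pulse and washout. Image it to confirm that it behaves similarly, and freeze biomass at each time. Extract cold with protease inhibitors and load roughly 20 µg per lane, alongside untagged, diluted GFP-only and stable-fusion controls. Keep everything from the fusion down to free GFP at 27 kDa.

Plot the normalized full-length signal beside your traces, together with its fraction of all GFP-specific signal, measured below saturation. A consistently high fraction supports using the movies. A falling one means that persistence must come from the full-length band, with nuclear fractions for nuclear claims. To test turnover, repeat with cycloheximide, starting near 50 µM, and compare band loss with fluorescence loss.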